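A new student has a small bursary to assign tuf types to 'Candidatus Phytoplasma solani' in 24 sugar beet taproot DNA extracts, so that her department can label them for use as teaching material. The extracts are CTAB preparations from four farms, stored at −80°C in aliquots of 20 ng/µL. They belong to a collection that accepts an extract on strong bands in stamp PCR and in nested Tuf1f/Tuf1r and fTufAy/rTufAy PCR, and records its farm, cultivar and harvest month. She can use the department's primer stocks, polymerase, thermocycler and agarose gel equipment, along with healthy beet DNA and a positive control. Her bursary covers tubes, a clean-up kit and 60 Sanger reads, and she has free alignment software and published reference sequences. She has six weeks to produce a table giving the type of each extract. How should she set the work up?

The usual obstacle with beet taproot is scarce phytoplasma DNA in an extract that inhibits PCR. That is unlikely here, because every extract entered the collection by giving a strong band in the very nested reaction needed for typing, and aliquots at −80°C should have kept well. Selecting strong positives could bias an estimate of how common each type is on the farms, but the task is only to label these particular tubes.

Misidentification is also a small risk. Beet can carry other bacteria and phytoplasmas, but the stamp result supports the presence of 'Ca. P. solani', and the sequence will show what was amplified. A restriction digest could lump closely related types together, whereas sequencing reveals the individual substitutions. The inner product is roughly 940 bases long, so reads from both ends should cover it with a good overlap. That takes 48 reads and leaves 12 spare.

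Nested PCR always carries some risk of carryover, and identical sequences from many extracts would not prove it, since one type may well dominate locally. The ordinary negative controls and separate handling of amplified products address that adequately. Mixed infections are possible, but substantial mixtures should appear as double peaks at diagnostic positions in both directions, so cloning is unnecessary for teaching labels.

She should go ahead with the standard workflow, running Tuf1f/Tuf1r and then fTufAy/rTufAy under the department's established conditions, with healthy beet DNA, a water blank and the positive control carried through both rounds. After checking the products on a gel, she should clean them and sequence both strands with the inner primers, then trim, assemble and align them against the reference types. Three weeks should cover this, leaving time to repeat poor reads. The table can then give each extract's farm, cultivar, harvest month and type, with any mixed or unmatched sequence recorded as such.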